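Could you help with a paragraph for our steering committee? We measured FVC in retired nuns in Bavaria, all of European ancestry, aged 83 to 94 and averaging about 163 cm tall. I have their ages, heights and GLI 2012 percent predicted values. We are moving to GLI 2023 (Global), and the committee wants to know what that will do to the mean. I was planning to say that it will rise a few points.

Announcing a rise would probably get the direction wrong. At that height, GLI 2023 predicts more FVC than the European equation once women pass about 78. Its ancestry weights stay constant across ages, leaving Europeans dominant among the oldest, and the refitted curve apparently absorbs that shift, though this explanation is unconfirmed. The earlier curves do not bound it.

Compute both predictions for each sister, since taller women cross earlier. Multiply her existing percentage by old prediction / new prediction, then average. Expect a lower mean, and explain that it reflects the change of reference alone.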